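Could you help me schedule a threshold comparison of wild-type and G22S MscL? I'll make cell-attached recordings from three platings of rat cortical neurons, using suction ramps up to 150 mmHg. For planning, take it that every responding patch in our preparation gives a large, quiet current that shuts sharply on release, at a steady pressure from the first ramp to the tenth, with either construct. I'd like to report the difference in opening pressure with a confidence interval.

Most people would apply a few ramps and average the thresholds within each cell, and that is the right approach for you.

It goes wrong when patches also give partial responses, the bursts of small currents that begin at much the same suction in both variants. Pooling those with full responses can conceal the greater sensitivity of G22S. Your currents, however, are large, quiet and sharply closing from the first ramp onward. They are already full and stable, so there is no mixture to separate and no reason to lengthen the recordings.

1. Record both variants from every plating, and interleave them through the day. This keeps differences between cultures or sessions from being mistaken for an effect of the mutation.

2. Keep pipette size, solutions, holding potential and ramp speed the same. Pipettes deserve particular care, since the tension produced by a given pressure depends on the curvature of the patch.

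3. Apply three identical ramps to each patch, with a fixed rest between them. Decide beforehand what counts as a failed seal.

4. Have someone code the files. With the variant hidden, read the pressure at which current leaves baseline, using one criterion throughout.

5. Average the three readings to give one threshold per cell. Repeated ramps on a patch are not independent replicates. Report patches that never respond separately, without assigning them a threshold of 150 mmHg.

6. Subtract the G22S mean from the wild-type mean and calculate a 95% confidence interval, including plating as a blocking factor. For currents like yours, expect G22S to open with something like 50 mmHg less suction.

Go ahead with three ramps per patch, and spend any spare rig time on more cells.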